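Iron is iron, a bacteriologist might suppose, whichever salt supplies it. Yet in neutral phosphate medium, ferric chloride leaves Pseudomonas putida hungry enough to secrete abundant pyoverdine, an iron-capturing pigment, while fresh ferrous sulfate does not. Only the ferrous cultures reveal that added pyoverdine triggers further synthesis.

An apparently incidental choice can thus decide whether a control is at rest.

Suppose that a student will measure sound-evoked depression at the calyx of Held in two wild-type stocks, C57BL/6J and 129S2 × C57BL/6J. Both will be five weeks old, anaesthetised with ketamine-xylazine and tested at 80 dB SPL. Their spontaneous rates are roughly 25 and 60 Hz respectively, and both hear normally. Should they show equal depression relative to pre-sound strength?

The groups differ in how much stimulation they give themselves, and the more a system provides, the less an outside addition can reveal. Strain here corresponds to the iron salt, with the hybrid as the ferric culture: its synapses are probably depressed before any sound arrives. Expect very little further depression in hybrids, against about 30% in C57BL/6J. Attributing that gap to different release machinery would be unwarranted.

For measuring depression, the student should use the young adult C57BL/6J stock. Since cells vary even within it, each cell's depression should be plotted against its spontaneous rate. Those below 20 Hz, which lose about 40% of their strength, warrant their own analysis, and obtaining ten will take twenty to thirty recordings.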